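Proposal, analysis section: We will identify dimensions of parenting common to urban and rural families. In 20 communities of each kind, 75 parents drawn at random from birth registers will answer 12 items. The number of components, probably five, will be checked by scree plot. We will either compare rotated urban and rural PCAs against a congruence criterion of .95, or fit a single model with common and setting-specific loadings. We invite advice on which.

Review: Readers may suspect that recruitment channels differ between town and country, but both samples come from birth registers.

My concern is that the first option treats failure to replicate a solution almost perfectly as evidence of a different structure. Unlinked fits each accommodate their own noise, and rotation can leave shared and unshared dimensions entangled, so they diverge even when the structure is constant. Parental warmth could be organized identically everywhere and still be published as a rural–urban contrast.

Please adopt the second option. The .95 criterion often misses exact sharing even after maximal congruence rotation, which would leave a result such as .89 inconclusive. Standardize within communities, and with Q components in total, fit every number of specific components, s, from 0 to Q, constraining the rest to identical loadings. From the explained variances, choose the s maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)], and show the whole curve so the endpoints can be judged. Scree plots often suggest too few components, so repeat this with the runner-up Q. Rest the claim of sharing on how little fit the constraint gives up.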